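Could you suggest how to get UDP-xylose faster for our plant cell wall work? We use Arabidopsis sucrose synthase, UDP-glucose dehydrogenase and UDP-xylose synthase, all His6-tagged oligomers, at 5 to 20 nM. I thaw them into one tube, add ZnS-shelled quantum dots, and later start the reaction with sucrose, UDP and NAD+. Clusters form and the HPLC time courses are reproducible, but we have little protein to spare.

Try changing how you load the dots before spending more protein. Your oligomers lock the particles together on arrival, so sharing one tube probably leaves their neighbors to chance. Reaction order usually improves on that, while reverse order makes it worse.

Begin with buffered dots. Add sucrose synthase, then the dehydrogenase, then UDP-xylose synthase, with gentle mixing and a 10-minute pause after each. Also try dividing the dots into three equal portions, giving one before each enzyme and spacing all additions by 10 minutes. The new surface can lift flux again.

This hasn't worked uniformly across labs, so run both against your current recipe and a no-dot sample, in triplicate. Match enzyme concentrations and the last incubation, add substrates, and leave the tubes unshaken. Compare early HPLC points, since the advantage may fade in long reactions.

Take the quickest version and test increasing amounts of dots with protein held constant, which can be worth severalfold. Finally, measure each enzyme's kinetics on dots and simulate the pathway to divide your protein efficiently.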